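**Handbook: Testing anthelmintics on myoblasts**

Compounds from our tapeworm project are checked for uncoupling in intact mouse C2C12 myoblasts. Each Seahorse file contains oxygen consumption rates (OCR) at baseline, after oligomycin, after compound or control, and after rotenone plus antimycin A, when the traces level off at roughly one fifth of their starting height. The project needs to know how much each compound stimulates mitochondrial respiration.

The low final plateau shows that the inhibitors work in these cells. Intact Echinococcus multilocularis germinal layer cells have been reported to show no such fall, which makes their residual OCR unsafe to subtract. That difficulty is absent here, so apply the standard correction.

1. Average each well's final plateau readings. With electron transport blocked, they estimate non-mitochondrial consumption.
2. Subtract this average from the well's earlier readings to isolate the mitochondrial contribution.
3. Normalize to protein or cell count, because uneven seeding changes absolute rates.
4. Compare corrected OCR before and after compound addition. A rise despite oligomycin suggests that protons are bypassing ATP synthase.
5. Check that the final inhibitors remove the rise, since this ties it to the respiratory chain.
6. Compare with DMSO and titrated FCCP across at least three independent experiments. State concentrations, because similar peaks can conceal unequal potency.
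7. Confirm hits with TMRE staining, since uncoupling should also lower membrane potential.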